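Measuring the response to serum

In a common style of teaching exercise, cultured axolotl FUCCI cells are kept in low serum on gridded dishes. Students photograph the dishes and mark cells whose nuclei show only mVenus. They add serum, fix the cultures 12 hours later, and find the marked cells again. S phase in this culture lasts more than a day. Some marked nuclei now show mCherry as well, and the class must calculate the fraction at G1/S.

Axolotl FUCCI can display both colors twice per cycle, at G1/S and at G2/M. Where either is possible, EdU given for longer than G2 plus M distinguishes them by labeling only the latter. These marked cells, however, were in G0/G1 just 12 hours earlier and cannot have completed S phase. Score their double-positive nuclei as G1/S in the ordinary way, and divide by all marked cells recovered. Because the second window is not seen consistently between labs, track a complete cycle before extending the exercise to longer incubations.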